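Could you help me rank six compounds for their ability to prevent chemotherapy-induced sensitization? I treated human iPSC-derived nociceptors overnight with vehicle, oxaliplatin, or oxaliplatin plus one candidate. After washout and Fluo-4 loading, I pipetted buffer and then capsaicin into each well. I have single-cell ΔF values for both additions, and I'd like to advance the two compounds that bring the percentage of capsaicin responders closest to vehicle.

The usual responder cutoff, buffer mean + 3 SD, fails if oxaliplatin makes neurons respond to pipetting. Real signals raise it, hiding capsaicin responders and making useless compounds look protective.

Before ranking, fix one ceiling, C, above the noise in pooled vehicle-well buffer responses and below clear capsaicin responses. Score capsaicin in each well against min(that well's buffer mean + 3 SD, C). Separately report the percentage of cells whose buffer ΔF exceeds C. Those cells can inflate capsaicin counts, so check that your two winners hold without them.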